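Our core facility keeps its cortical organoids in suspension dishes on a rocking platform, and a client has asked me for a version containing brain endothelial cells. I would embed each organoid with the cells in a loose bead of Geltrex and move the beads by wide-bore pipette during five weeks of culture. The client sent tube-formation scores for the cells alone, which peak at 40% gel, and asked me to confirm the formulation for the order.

Before replying, I should separate where those scores were measured from where the client needs vessels. The vessels belong on and inside the tissue. The bead merely holds cells nearby until it erodes and the growing organoid takes them up, so a gel that scores badly by itself can still serve well.

Meanwhile, rocking and pipetting will stress an unsupported bead much as orbital shaking does. With 60% already prone to falling apart, I cannot recommend 40%. I will specify 80%, which is manageable and still allows networks on the tissue. Each bead will contain 50,000 cells in 5 µL of cold medium plus 20 µL of Geltrex, set for half an hour at 37°C.

I have no firm threshold for a rocker. The first batch will therefore include concentrations ten points either side, with equal cell numbers and our usual pipetting. I will tally surviving beads, assess CD31 connectivity, and section for inward growth. A thinner formula requires both inadequate networks at 80% and beads that endure. I will make no promise of perfusion or a tight barrier.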